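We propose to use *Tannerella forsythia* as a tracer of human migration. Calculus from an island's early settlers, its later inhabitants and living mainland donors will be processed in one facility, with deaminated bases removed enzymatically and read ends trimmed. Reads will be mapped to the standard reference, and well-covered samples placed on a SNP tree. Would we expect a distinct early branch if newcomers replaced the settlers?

Most reviewers would ask whether DNA damage could create that branch, but the enzyme treatment and trimming largely answer this.

My concern is that the groups are assembled from whatever meets a detection rule, with no assurance that they contain the same kind of organism. When unrecognised types contribute unequally, a difference in composition looks like an effect of the factor under study. In fly wings, slow-growing mutant patches occupy more tissue in females, for unknown reasons, so an unsexed batch rich in females can imitate a successful rescue.

Your unrecognised category is bacterial species. Should the settlers' samples be dominated by a relative of the reference organism, they will form a long, well-supported branch whether or not anyone migrated. You could therefore obtain the expected tree and wrongly infer that the people were replaced.

This is a concrete risk, since *Candidatus* Tannerella abscondita is frequent in ancient calculus and maps to *T. forsythia*. Its lack of prtH and forsylisin makes it look like an old lineage that later acquired virulence, but it is a separate species that survives today. Please assemble each sample de novo and cluster the binned genomes, alongside ancient and modern genomes from the entire genus, at 95% average nucleotide identity. Then map competitively to a representative of each cluster, flag mixtures, and test for migration in separate trees for each species.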